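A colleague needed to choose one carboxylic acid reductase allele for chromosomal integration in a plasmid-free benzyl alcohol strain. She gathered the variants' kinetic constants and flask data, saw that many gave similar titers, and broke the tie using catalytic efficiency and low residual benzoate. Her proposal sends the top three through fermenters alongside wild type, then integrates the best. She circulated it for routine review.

The shortlist should change before anything is integrated. Both tiebreakers tend to favor fast enzymes, so the runs could miss a better allele at much lower activity. This reductase makes benzaldehyde. Under fermenter conditions, production may exceed clearance, stressing cells and returning aldehyde to benzoate at the expense of ATP and NADPH. Gentler flask conditions can conceal that cost.

She should reinstate all normally growing variants whose titers are comparable to wild type within experimental scatter, including those leaving more benzoate. She should then estimate their relative rates from v = kcat × S/(Km + S), varying the substrate concentration S and consulting kcat/Km as well. The three test strains should be the slowest qualifier, the strongest flask producer and one occupying the broadest gap left between activities.

Slower alleles are not established as generally superior, and her own biomass, benzoate and product curves should settle the matter. Because integration often lowers expression, she should also test the leader at reduced expression. Replicate runs and a fed-batch test should follow, since a batch winner can still stall during feeding.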